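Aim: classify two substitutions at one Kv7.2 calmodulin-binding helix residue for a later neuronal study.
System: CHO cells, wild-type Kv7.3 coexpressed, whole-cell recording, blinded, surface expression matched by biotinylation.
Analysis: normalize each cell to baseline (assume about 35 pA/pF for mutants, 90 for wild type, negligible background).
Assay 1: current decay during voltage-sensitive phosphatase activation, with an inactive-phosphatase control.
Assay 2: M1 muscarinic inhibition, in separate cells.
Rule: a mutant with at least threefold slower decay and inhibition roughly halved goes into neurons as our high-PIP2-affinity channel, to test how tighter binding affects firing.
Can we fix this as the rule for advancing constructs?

The mutants carry about 35 pA/pF against 90 for wild type, although surface expression is matched. Each surface channel therefore passes, on average, less than half the current. Tighter PIP2 binding alone should hold open probability steady or raise it, so something else has changed, and normalizing to baseline hides that change.

Could the assays feel it? Background is negligible, so I can dismiss a fixed leak making the smaller currents look resistant. Biotinylation argues against a trafficking defect, and the inactive phosphatase covers rundown and effects of the depolarizing step itself. Gating is harder to dismiss. A substitution in a calmodulin-binding helix could weaken the coupling between PIP2 binding and opening, leaving a small current that responds sluggishly and incompletely when the lipid falls. That channel could show threefold slower decay and half the muscarinic inhibition without binding any more tightly. Since both assays deplete PIP2, their agreement would not separate these explanations.

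Subunit contribution could differ too. Kv7.3 has a higher apparent PIP2 affinity than Kv7.2, so a shift toward current carried by Kv7.3-rich channels would mimic the desired result. Kv7.3 homomers conduct poorly, which makes them an unlikely source of the whole 35 pA/pF, and I regard altered gating as the larger risk. In neurons, a channel that simply opens poorly could change firing, and the effect would be credited to tighter binding.

What I need is the response to known amounts of lipid. A higher-affinity channel should activate at lower concentrations and still reach substantial activity, whereas a poorly coupled one should remain feeble at saturation.

I would not fix the rule as written. Keep both assays as a screen, then run a diC8-PIP2 concentration series on inside-out patches from any passing mutant alongside wild type, estimating maximal open probability. If the curve shifts left with maximal opening preserved, advance the construct as having higher apparent affinity. If it does not shift left, or opening stays low, classify it as a gating mutant and keep it out of the tighter-binding experiment.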